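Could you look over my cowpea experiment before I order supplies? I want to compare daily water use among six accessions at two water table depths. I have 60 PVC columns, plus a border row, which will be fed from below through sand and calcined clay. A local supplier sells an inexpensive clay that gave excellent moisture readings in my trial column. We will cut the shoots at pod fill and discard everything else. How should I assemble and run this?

Add polyethylene tubing to your order, enough to sleeve every column, even though you will discard the roots. Soybean wick-watered in bare PVC can become stunted and shallow-rooted. If cowpea does likewise, your readings would describe impaired plants. Sleeve the borders too, so that they cast normal shade.

This is known from just one soybean system, and the reason is unsettled. Cowpea may differ, but keep the sleeves unless replicated lined and unlined pipes give you similar shoot mass and rooting depth.

Also, raise cowpea to maturity in that clay before buying in bulk. A product can give excellent moisture readings and still leave plants necrotic or dead.

Once it passes, proceed as follows.

1. Combine granitic sand and clay at 60:40 by volume.
2. Prepare capped base pipes, 10 cm wide and 40–60 cm tall, with 5 cm of gravel at the inlet and mix above. Give each a sight tube and a float valve supplied by a reservoir.
3. Lay 36-µm nylon mesh on top and couple on a 50-cm rooting pipe.
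4. Slide in the sleeve and tap the mix down as you fill. Leave the bottom open so the mix meets the mesh.
5. Hold the water 2 cm below the mesh, soak from the top, and allow about four days for moisture to settle.
6. Sow and keep capped until emergence, then add 1 cm of gravel.
7. Once plants are established, lower the table for the dry treatment. Choose the depth from a plot of moisture against height above the water.
8. Calculate daily use as reservoir level drop times reservoir cross-sectional area. Leave out roughly four days after moving the table.

Make sure that moisture profiles hold steady and that water loss nearly stops after harvest. Before discarding anything, look at rooting depth in a few controls. If they are stunted, examine the liner and clay first and surface dryness next.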